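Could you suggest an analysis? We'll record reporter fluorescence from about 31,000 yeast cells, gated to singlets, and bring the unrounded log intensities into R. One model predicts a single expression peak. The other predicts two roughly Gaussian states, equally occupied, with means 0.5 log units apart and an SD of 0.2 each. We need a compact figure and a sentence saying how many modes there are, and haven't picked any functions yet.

Doublets posing as a bright population would be most people's first thought, but your singlet gate addresses that.

The difficulty is that your models differ by a fine detail of shape, and a compact density figure works by suppressing fine detail. It shares each point's weight among nearby values, lowering peaks and raising hollows, whether those are noise or real structure.

Your two states would be 0.5/0.2 = 2.5 SD apart, with only a modest hollow between them. That happens to be a spacing at which R's default `vioplot` can show one bulge even for 31,000 points, probably from oversmoothing. Choose it for convenience and you could reject the two-state model when it is right.

Since one bulge isn't sufficient grounds for "unimodal", base your sentence on a test. Run `diptest::dip.test(x)` on the log intensities, reading a small p-value as evidence against a single mode. Make the figure with `DataVisualizations::MDplot`, compare it with a finely binned histogram, and disregard small ripples.

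Before collecting, simulate 31,000 values from one Gaussian, and from equal pairs separated by 2 to 3 SD. Apply the same functions, repeating the test about 100 times per setting. Your predicted spacing is near the limit of detection, so you need to know where that limit falls. If the real data show nothing, write "no evidence of multimodality", followed by the test, the plotting function and the separation you could have detected.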